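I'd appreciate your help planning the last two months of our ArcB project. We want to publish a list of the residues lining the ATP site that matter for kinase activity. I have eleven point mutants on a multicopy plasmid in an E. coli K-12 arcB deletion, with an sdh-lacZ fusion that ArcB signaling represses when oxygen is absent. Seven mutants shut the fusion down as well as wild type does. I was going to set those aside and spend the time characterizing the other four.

I would reverse your priorities, because the seven are where you risk publishing a wrong answer. Full repression only requires enough phosphorylated ArcA, which a severely slowed ArcB may still provide. Multicopy expression could make that easier. Neither normal protein levels nor further reporter replicates would establish that these enzymes are healthy.

**Finish the cell work briefly.** Make sure the anaerobic measurements include empty vector as well as wild type, and blot the four defective mutants for receptor.

**Prepare the proteins, starting with the seven.** ArcB has its own receiver domain, so substitute alanine for its accepting aspartate in the reference and all variants. This isolates autophosphorylation from onward transfer. Also purify a negative control with alanine at the autophosphorylated histidine.

**Measure rates.** Establish when labeling of the reference with [γ-32P]ATP is linear, and sample only then, because slow mutants may catch up by a late endpoint. React equal amounts of protein, resolve them by SDS-PAGE, and quantify label by autoradiography and loading by Coomassie staining. Perform at least three repeats. For each protein, fit (label − background) / protein against time, and express its slope as a fraction of the reference slope.

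**Make the calls from both assays.** Draw a line outside the variation among reference preparations, starting arbitrarily at 0.5. A repressing mutant below the line identifies an important residue masked in vivo. Only a repressing mutant above it earns "unimportant under these conditions." A nonrepressing mutant that is present and below the line is important. One above the line needs phosphotransfer, phosphatase and localization tests. Any confidence interval straddling the line leaves that mutant unresolved.

**Check the weak proteins.** Look for aggregation by size-exclusion chromatography. If one represses in cells yet appears dead in vitro, question the preparation or the assay's sensitivity.

Publish the two measurements side by side, and list any repressing mutant you cannot assay as sufficient for repression, with its kinase contribution undetermined. Lowering expression might expose defects, but that remedy is unproven here. Before relying on it, use known weak variants to confirm that the reporter then follows kinase activity.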